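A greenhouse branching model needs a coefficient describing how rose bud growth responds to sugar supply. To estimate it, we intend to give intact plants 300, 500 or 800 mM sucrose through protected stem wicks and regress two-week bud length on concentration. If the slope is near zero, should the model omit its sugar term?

Let C be reservoir concentration, D delivered sugar and L bud length. For an effect acting through delivery, the fitted slope is

dL/dC = (dL/dD) × (dD/dC).

The model concerns the first factor, but either factor can flatten the slope. In roses, evaporation makes solutions from 300 mM upward crystallize along protected wicks, which covers every planned dose. The effect on D, if any, is undetermined, so we cannot calculate a correction.

Feed through the leaf rachis, its central stalk, instead. Retain the two leaflets nearest the stem and immediately place the cut tip in a supported 1.5 mL reservoir. Keep it immersed, recutting 0.5 cm after one week, and run mannitol controls likewise. This avoids the wick, without guaranteeing a larger D.

Next, examine delivery directly. Provide about 3% of each dose as ¹³C-sucrose, and compare stems on days four and eight with those fed water by rachis. Include buds if the model describes bud import. Treat a flat slope as grounds for dropping the term, under these conditions and doses, only when enrichment confirms that delivery rises with dose.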